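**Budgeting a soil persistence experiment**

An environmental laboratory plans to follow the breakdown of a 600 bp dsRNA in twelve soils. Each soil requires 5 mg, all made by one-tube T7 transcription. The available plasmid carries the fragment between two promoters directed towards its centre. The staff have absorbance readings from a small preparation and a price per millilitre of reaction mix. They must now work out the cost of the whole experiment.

Cost depends chiefly on promoter arrangement, so settle that first. Polymerases approaching from opposite ends appear to obstruct one another, and a budget based on the existing plasmid may be about three to seven times what the transcription need cost.

Place two T7 promoters back to back, about 225 bp apart. Give each its own downstream copy of the fragment, with sense on the top strand in both, so that one yields antisense RNA and the other sense. Beyond each copy, put three tandem terminators oriented to stop that polymerase.

After cutting the backbone, incubate 250 fmol of template per 20 µL at 37°C for two hours. Treat with DNase and RNase T1 before purification. Once their tails are trimmed, terminated transcripts form fewer apparent multimers than run-off products.

Mass in micrograms equals A260 × 46.5 × dilution factor × volume in mL. Count only the full-length share seen on a native gel. The cost is then 60 mg divided by full-length yield per millilitre, multiplied by the price. Evidence across kits and incubation times is lacking, so pilot both plasmids before committing funds.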